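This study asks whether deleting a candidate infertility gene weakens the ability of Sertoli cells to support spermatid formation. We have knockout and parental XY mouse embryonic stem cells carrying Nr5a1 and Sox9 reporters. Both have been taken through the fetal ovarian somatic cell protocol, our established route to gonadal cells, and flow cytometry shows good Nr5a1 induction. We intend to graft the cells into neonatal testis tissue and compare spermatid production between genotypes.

Both lines will be differentiated again, with 20 μM IWR1 added on day 4 alongside the usual 20 ng/mL BMP4 and 2 ng/mL FGF9. Without this WNT inhibitor, even XY cells become Foxl2-high ovarian-like cells. Both sets of grafts could then fail for reasons unrelated to the gene.

We will use 10% KnockOut Serum Replacement and retain the early CHIR99021, which drives Nr5a1 induction. Around day 8, we will sort Nr5a1-high, Sox9-high, PDGFRα-negative cells.

Grafting will proceed only if treatment raises Amh and lowers Foxl2 in parental Nr5a1-positive cells relative to an inhibitor-free control. We will also stain for AMH and PAX8, because Pax8-positive supporting-like cells express Sox9 too.

Equal numbers of sorted cells will be injected into neonatal seminiferous tubules. After selective ablation of host Sertoli cells, tissues will be cultured for five to seven weeks. The outcome will be the fraction of donor-lined tubules containing spermatids, summarized per independent differentiation. Mature sperm are not expected. Functional evidence across lines is thin, so parental grafts must succeed before we interpret any knockout failure.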